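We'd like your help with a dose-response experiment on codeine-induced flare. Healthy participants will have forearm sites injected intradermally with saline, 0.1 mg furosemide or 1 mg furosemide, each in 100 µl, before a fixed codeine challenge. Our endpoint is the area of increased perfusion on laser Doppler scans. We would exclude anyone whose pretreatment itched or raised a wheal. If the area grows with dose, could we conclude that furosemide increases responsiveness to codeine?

You could get that trend with no change in codeine responsiveness. Furosemide produces its own flare in healthy human forearm skin: 1 mg gives around double the few square centimetres caused by saline, and 0.1 mg adds less. Your exclusion rule won't catch this, because it occurs without itch or wheal. Codeine flares in such skin grow by roughly the area that furosemide contributes alone.

Since the picture is not the same in every lab, start by finding out what your pretreatments do with no codeine.

1. In a handful of participants, pair each furosemide dose with 0.9% saline on the opposite forearm, keeping every injection at 100 µl. Keep separate records of itch and wheal.
2. Take a baseline scan covering 25 cm², inject, and rescan at one-minute intervals for ten minutes.
3. Use each site's baseline pixel mean plus two standard deviations as its cutoff. The flare is the unbroken region above that cutoff surrounding the injection.
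4. Work out each participant's furosemide-minus-saline area at each dose. Enlarge the group if the scatter prevents a decision.

Should both doses closely match saline, without itch or wheal, use your present design.

Should they differ, I would first try giving every pretreatment both with and without codeine. Add a vehicle site matched for pH, as the solution's alkalinity is one possible cause. For each dose, calculate:

(furosemide with codeine − saline with codeine) − (furosemide alone − saline alone)

A value clearly above zero suggests increased responsiveness. A value close to zero doesn't rule that out, because two flares covering the same skin need not add in area.

Run the codeine-free comparison now, and let it determine how many sites the main experiment needs.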